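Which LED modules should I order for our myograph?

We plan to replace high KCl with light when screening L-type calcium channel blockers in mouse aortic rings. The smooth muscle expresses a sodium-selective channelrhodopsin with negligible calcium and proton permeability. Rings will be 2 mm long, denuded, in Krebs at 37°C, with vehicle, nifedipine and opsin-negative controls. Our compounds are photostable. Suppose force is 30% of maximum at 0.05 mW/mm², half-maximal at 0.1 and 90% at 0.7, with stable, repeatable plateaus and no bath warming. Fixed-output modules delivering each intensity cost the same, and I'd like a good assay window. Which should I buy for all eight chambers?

The choice turns on whether stronger stimulation would hide a blocker. People often pick a half-maximal stimulus because extra agonist can outcompete an antagonist at its receptor. Your photons act on the opsin, though, while the compounds act downstream on the calcium channel, so there is no such competition. Saturating the contractile machinery could still mask partial block, but at 90% you remain below the ceiling, much as with the high KCl you are replacing. Many L-type blockers, especially dihydropyridines, actually bind better with sustained depolarisation, so dim light could cost you apparent potency as well as force.

I also considered whether brighter light might produce contraction that bypasses the channel. Your opsin passes negligible calcium or protons, which removes direct entry and acidification as explanations. Sodium loading could bring some calcium in through the sodium-calcium exchanger, but stable, repeatable plateaus argue against progressive loading, and your planned nifedipine control will reveal any resistant component.

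As for the light itself, a mouse aortic wall is thin enough to illuminate reasonably well, and your force measurements already incorporate any shading across the ring. The bath does not warm, and the opsin-negative rings cover direct effects of illumination. Nifedipine is light-sensitive, mainly in the ultraviolet and violet, but you say your compounds are photostable, and serious loss of the reference would show itself as fading inhibition.

That leaves signal size and consistency across eight chambers. The brightest module gives three times the force of the dimmest and 1.8 times that of the middle one, against the same transducer noise. It also sits on the flatter part of the response curve, where small differences in ring position, LED output or opsin expression matter less. At the two lower settings, those differences feed much more directly into scatter.

Buy the 0.7 mW/mm² modules for all eight chambers and run the controls you listed. I am quite confident they will give you the best window.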